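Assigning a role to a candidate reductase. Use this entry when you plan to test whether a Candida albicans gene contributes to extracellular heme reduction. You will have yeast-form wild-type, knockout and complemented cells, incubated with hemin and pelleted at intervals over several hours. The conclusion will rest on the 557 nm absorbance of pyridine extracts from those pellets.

1. Work anaerobically without ferricyanide, because oxidation erases ferrous signal.
2. Extract for 1–2 minutes with 10% pyridine in 0.2 M NaOH. The customary 40% makes readings climb, which could make an impaired knockout look active.
3. Remove the cells before raising pyridine to 20%, so they never meet the concentrated reagent.
4. Calculate 100 × corrected A557 before dithionite / A557 after, to normalize for recovered heme.
5. Compare slopes over incubation time, since starting values may exceed zero. Conclude that the gene contributes if deletion lowers the slope and complementation restores it.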